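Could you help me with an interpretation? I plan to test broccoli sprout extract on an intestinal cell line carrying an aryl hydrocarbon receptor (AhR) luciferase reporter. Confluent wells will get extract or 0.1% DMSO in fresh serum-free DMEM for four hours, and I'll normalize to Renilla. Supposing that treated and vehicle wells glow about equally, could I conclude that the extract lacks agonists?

Your conclusion would rest on the vehicle wells being unstimulated, although they sit in a rich broth. When a preparation already has the input under test, supplying more accomplishes little. An enzyme made in bacteria, for instance, can arrive phosphorylated and active, probably through its host's kinases, so that a kinase added later seems irrelevant.

In your wells, the earlier stimulus could come from DMEM. Equal light might mean that both groups are switched on, and you would be discarding an active extract.

Fresh DMEM, even protected from light, can put HepG2 liver reporters some 200–300-fold above their level in phosphate-buffered saline (PBS). Adding 10% fetal bovine serum is no cure, as its suppression varies between runs. Your line may differ, so compare vehicle signals in DMEM, PBS and pure adult human serum over several days, with and without 10 µM CH-223191, an AhR antagonist. If DMEM is responsible, its signal should be high and fall with antagonist. In that case, rinse the cells and do the four-hour exposure in warm PBS, alongside a known agonist. Try human serum too before calling the extract inactive, since the weaker of two agonists in one fluid can be the stronger in the other.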